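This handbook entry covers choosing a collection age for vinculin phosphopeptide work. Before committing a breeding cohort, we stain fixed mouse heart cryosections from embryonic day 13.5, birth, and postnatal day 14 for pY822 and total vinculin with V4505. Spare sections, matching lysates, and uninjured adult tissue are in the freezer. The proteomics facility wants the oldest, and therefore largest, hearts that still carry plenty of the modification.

Rank the ages by pY822 intensity across whole cardiomyocytes. In developing heart, most of this signal forms cytoplasmic puncta that V4505 and V9131 fail to label, possibly because altered conformation conceals their epitopes. Scoring only double-positive pixels could make a rich source look poor and send the wrong age to the facility.

1. Stain spare sections for pY822, alpha-actinin, and N-cadherin. The latter two locate muscle cells and junctions without depending on vinculin detection.

2. Collect high-magnification, single confocal planes that include cell interiors, keeping settings constant. Thick projections blur puncta, and fields cropped to junctions omit them. Save individual channels, merges, and border-to-cytoplasm insets so that others can inspect the pattern.

3. Include newborn Y822F tissue if available. Genuine puncta disappear when the site cannot be phosphorylated. Otherwise, use phosphatase treatment and a second phospho-antibody, accepting that these give weaker assurance. A lack of V4505 overlap is no reason to reject a slide.

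4. Derive thresholds from negative controls and record mean background-subtracted pY822 over the full cardiomyocyte area. This is the value used for ranking, because it includes the dominant pool.

5. Calculate mean junctional intensity divided by mean cytoplasmic intensity. This tells the facility where the signal lies before anyone proposes enriching for junctions. Do not supply pixelwise phospho-to-total ratios as occupancy estimates, because the two channels detect different populations.

6. Confirm the ranking on denaturing blots, dividing the phospho-band by the total band. Unfolding the protein makes this comparison largely independent of its native conformation.

7. Select the oldest age that remains well above the adult baseline in both assays. Expect strong signal at embryonic day 13.5, abundant signal at birth, and little by day 14, which makes newborn hearts the likely choice.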